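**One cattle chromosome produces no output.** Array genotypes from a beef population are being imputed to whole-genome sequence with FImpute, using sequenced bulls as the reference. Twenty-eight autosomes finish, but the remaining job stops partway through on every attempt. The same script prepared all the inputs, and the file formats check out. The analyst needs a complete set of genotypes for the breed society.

The usual response is to resubmit with more memory, which leaves a likely cause untouched. FImpute can fail on an entire chromosome because a short segment carries a glut of sequence variants and too few array markers to separate haplotypes.

**Diagnosis:** Divide every chromosome into consecutive 1-Mb intervals and count both marker types. Mark intervals that are array-poor, especially if also variant-rich, relative to their chromosome's median. There is no established cutoff, and coordinates from other species or assemblies won't transfer.

**Remedy:** Take the failing chromosome's most extreme segment out of the reference, target and map files. Renumber the remaining markers and rerun to test the diagnosis. Record the gap as untested.

**Alternative:** Eagle followed by Minimac3 costs more computation and may finish, but the segment can still be badly imputed. Start by keeping R² above 0.4, and calibrate against cross-validated accuracy. This can discard over half of missense variants, so inspect rejected candidates.

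**Prevention:** Make these counts before building future inputs. Carry the warnings forward on completed chromosomes too, since good averages conceal local errors.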